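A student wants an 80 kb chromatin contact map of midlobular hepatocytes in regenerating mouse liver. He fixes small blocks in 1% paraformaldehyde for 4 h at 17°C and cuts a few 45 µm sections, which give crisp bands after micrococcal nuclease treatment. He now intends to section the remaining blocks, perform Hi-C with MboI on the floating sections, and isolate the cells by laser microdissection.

**Which step matters most for his library?**

He must cut the remaining blocks at 8–10 µm. Above roughly 10 µm, MboI digestion of fixed liver is poor, leaving few ends to join. Fragility is no reason to stay at 45 µm, because his fixation allows thin sections to survive handling, including the hour in 1.2% SDS at 65°C that prepares them for digestion.

**Why do the crisp bands fail to justify thicker sections?**

They indicate suitable fixation, but micrococcal nuclease works at thicknesses where MboI struggles. He needs a gel of undigested, MboI-digested and ligated DNA, on which success appears as a high band, a shorter smear and a restored high band. The cutoff has narrow support and might move with another enzyme or stronger permeabilization, so either change calls for comparing several thicknesses.

**How much should he collect?**

An 80 kb map takes roughly 750 diploid equivalents. Thin sections contain partial nuclei, so he should capture about 1,500 profiles. Dividing the recovered DNA mass by 6 pg estimates the equivalents, making his target about 4.5 ng.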